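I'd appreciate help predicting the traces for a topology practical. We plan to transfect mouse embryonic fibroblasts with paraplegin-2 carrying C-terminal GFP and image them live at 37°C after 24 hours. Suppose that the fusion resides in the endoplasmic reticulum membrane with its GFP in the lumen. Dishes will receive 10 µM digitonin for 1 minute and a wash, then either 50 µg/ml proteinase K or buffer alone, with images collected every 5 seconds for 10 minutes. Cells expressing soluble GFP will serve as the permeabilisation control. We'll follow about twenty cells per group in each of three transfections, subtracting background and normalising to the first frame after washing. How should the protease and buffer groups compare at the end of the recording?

Let's draw the barriers first. Brief, dilute digitonin opens the cholesterol-rich plasma membrane and largely spares the cholesterol-poor ER. Proteinase K can then reach the cytosolic face of the ER, but not our luminal GFP. Even if it cuts the membrane anchor, the GFP stays trapped inside.

Now suppose soluble GFP washes out perfectly, yet we assign the wrong topology. What did that control miss? It cannot tell us whether the ER stayed sealed. A breached ER would let protease in, while the anchored fusion in buffer would still look fine. However, much of the ER would have to open, which is unlikely after one minute at 10 µM.

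It also cannot tell us whether the protease worked. Inactive enzyme would make any orientation look protected, but fresh proteinase K at this dose should readily release exposed tags. An ER membrane protein with cytosolic GFP would demonstrate that for the class.

Finally, protease can loosen fibroblasts, so a cell rounding or lifting could masquerade as digestion. That is plausible for some cells late in the recording, but we would see it in the images. We can use coated dishes and score cells while they remain attached and in focus.

We should therefore expect the protease and buffer groups to finish close together, both retaining most of their starting fluorescence, with similar gentle bleaching over the roughly 120 frames. Soluble GFP should disappear upon permeabilisation, so we need a pre-digitonin image to show that loss.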